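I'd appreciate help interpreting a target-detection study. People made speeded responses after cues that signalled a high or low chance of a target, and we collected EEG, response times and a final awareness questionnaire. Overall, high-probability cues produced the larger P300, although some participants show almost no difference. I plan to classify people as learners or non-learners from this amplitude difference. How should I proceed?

A quick classification could label people as non-learners when they know the contingencies but rarely act on them. The extra P300 appears to accompany trials where the cue is put to use, so inattention or caution can flatten it.

Test this among those who reported the rule, treating early and late trials separately. Measure the pre-target parieto-occipital mean at 300–600 ms for correct detections. First remove the speed difference: within each person, pair low- and high-probability trials without reuse, allowing response time gaps of 5, 10 and 15 ms in turn, and calculate mean(high − low). Then remove the cue difference: using only high-probability trials, calculate mean(fastest third − slowest third). Judge both against your original effect, with intervals that account for participants.

Losing the first effect while recovering the original in the second points to preparation. Keeping the first at all tolerances supports something beyond speed. The literature is divided, so see which your data show. Either way, classify people by questionnaire or forced choice, since individual amplitude scores may be unreliable.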